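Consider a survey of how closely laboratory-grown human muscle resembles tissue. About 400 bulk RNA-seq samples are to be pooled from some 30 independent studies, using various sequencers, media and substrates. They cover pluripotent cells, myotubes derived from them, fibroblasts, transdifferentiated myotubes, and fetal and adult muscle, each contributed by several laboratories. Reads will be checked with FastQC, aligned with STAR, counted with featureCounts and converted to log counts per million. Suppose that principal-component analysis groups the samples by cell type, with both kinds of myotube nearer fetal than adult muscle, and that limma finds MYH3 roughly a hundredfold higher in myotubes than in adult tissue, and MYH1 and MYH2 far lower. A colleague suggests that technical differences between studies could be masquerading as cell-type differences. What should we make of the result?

Study effects are certainly present, since library preparation, sequencer and culture conditions all leave marks on expression. To impersonate cell type, though, they would have to line up with it, and here each type comes from several laboratories. If technical variation dominated, samples would split by study. Instead, independently produced samples of the same type fall together.

Size and direction matter too. Processing differences commonly shift a well-expressed gene by roughly a few-fold or less, far short of a hundredfold. They also offer no reason for embryonic myosin, MYH3, to rise while its similarly long, closely related adult counterparts, MYH1 and MYH2, fall. That reciprocal pattern is the familiar developmental myosin switch, and it agrees with the myotubes' position near fetal tissue. Any effect of culture media in keeping cells immature is part of what the survey is measuring.

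The result can be read as biological. Both pluripotent-derived and transdifferentiated myotubes are transcriptionally immature, resembling fetal more than adult muscle and retaining a largely embryonic myosin programme.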